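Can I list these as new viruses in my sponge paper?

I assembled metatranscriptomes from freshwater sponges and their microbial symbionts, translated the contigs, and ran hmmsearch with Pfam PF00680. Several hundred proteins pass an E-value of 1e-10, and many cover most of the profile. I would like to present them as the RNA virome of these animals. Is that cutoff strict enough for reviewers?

Best answer: Score each protein against competing RNA-dependent RNA polymerase (RdRp) and reverse transcriptase (RT) profiles before calling it viral. The source alignment of PF00680 has included RT relatives, so the profile can recognize things like your symbionts' group II intron proteins. Tighter E-value or coverage cutoffs cannot be trusted to reject what a profile was trained to find.

Make a tree of your release's source alignment, and label the groups using members of known function. If both kinds occur, run hmmbuild on each group. For every hit, subtract the RT bit score from the RdRp bit score and keep positive differences. Leave near ties unresolved, judging the margin from known RTs and RdRps withheld from building. If the alignment is clean, skip the split but still compare against RTs.

Then drop proteins with strong RT BLAST matches or RT-like PalmScan cores. Require two more kinds of support, such as a PalmScan RdRp core and a BLASTP bit score above 50 against a known RdRp. Report the count after each step.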